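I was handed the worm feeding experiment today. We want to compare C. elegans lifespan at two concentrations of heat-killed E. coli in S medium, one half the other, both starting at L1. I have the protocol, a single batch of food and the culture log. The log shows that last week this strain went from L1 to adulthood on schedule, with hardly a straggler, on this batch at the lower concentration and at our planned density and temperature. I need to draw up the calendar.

My first question is whether the leaner group will grow up. Heated bacteria can be so close to inadequate that a twofold cut puts larvae into dauer. That matters when someone has seen development only at the higher ration and assumes the lower one will do. In that position I would rear everything on the higher ration and split the adults.

But the log describes the lower concentration, with the same food, strain and conditions that I will use. My lean diet is already proven, and the other group gets twice as much. I have no reason to run another pilot or to delay the diets until adulthood.

I will synchronize eggs on Monday and seed replicate flasks at both concentrations on Tuesday. I will take the expected maturation date from the log, make my usual check for adults that day, and begin counting. After that I will score survival on Mondays, Wednesdays and Fridays, handling progeny identically in both groups. The protocol goes ahead as written.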